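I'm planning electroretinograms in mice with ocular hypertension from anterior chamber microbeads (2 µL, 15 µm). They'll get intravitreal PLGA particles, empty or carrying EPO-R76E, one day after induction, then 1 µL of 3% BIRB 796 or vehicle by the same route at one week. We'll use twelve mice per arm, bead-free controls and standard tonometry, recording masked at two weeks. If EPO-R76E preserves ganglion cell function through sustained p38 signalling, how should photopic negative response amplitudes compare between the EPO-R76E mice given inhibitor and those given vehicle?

The photopic negative response largely reflects ganglion cell activity, so ocular hypertension should shrink it, and protection by EPO-R76E should keep it nearer the bead-free value. Both EPO-R76E groups get the same first week of protection. If that benefit needs continuing p38 signalling, blocking the kinase at one week should let function decline while pressure remains raised.

Could a single injection act for long enough to matter a week later? You are delivering about 30 µg into roughly 5 µL of vitreous, far more than is needed to inhibit p38. BIRB 796 also dissolves poorly in water and dissociates slowly from its target, both of which favour prolonged action, so washout is unlikely to erase the difference. The vehicle group shares the injury from the second injection.

EPO-R76E mice given BIRB 796 should therefore have smaller photopic negative response amplitudes, meaning a shallower negative trough, than those given vehicle. Their values should move towards those of hypertensive mice given empty particles, while the vehicle group stays closer to bead-free controls.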